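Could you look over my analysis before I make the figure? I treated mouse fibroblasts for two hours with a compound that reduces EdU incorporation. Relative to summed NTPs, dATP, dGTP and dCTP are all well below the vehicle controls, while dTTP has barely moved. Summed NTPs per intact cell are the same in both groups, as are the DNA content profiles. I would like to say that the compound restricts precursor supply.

Your reading is reasonable, and you can keep your normalization. These ratios become misleading when a treatment moves the NTP pool. For example, a drug that stalls forks but spares ribonucleotide reductase may leave plenty of dNTPs, yet lower the ratios by raising NTPs. Your NTPs per intact cell are unchanged, so the lower ratios reflect real dNTP losses.

For each nucleotide, divide the treated dNTP/summed NTP ratio by the vehicle ratio. Plot all four results, showing the independent cultures and a reference line at 1. Put the absolute amounts in an accompanying table, and include the DNA profiles to show that cell cycle redistribution is an unlikely explanation.

You can then write that marked decreases in three pools, despite slower DNA synthesis, suggest restricted supply. Steady dTTP does not undo that conclusion, although these measurements alone cannot identify the compound's target.

Reports on how individual pools respond to replication stress are inconsistent, so check that your pattern repeats in a fresh batch of fibroblasts.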